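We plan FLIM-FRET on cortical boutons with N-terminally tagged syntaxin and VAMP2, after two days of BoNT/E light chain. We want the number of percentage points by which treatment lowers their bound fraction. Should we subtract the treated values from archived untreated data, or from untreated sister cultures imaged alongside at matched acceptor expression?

Subtracting a disabled preparation makes us pause, because a partial sign can remain when the full function is lost. Hormone-deficient fly larvae fed cholesterol, for instance, can moult once without recovering normal development.

Your boutons will keep such a sign. Although cleavage nearly clears post-fusion complexes and shaft FRET, the uncut pair stays about 16% bound, probably as binary complexes. That would mislead anyone treating it as zero binding or as readiness for release.

You are asking only how far binding falls, however, and whatever remains is properly part of that answer. Ordinary subtraction is right. Use the sister cultures, since bound fraction depends on acceptor level, and report untreated minus treated with its confidence interval.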